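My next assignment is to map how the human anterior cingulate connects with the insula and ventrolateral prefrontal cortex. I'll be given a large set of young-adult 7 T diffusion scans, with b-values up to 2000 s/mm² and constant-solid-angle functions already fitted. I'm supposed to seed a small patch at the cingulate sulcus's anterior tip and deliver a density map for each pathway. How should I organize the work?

I shouldn't take an empty map at face value. Streamlines must cross deep frontal white matter, where dominant fore-and-aft orientations obstruct sideways travel. I can expect to miss the insular route in about 70% of people.

I'll run standard tracking first and keep it if both pathways show up dependably. Failing that, I'll mask the deep white matter lateral to the seed and align everyone's voxels and orientations. For each voxel and direction, I'll calculate the amplitude's standard deviation across people. The key operation is dividing each person's amplitudes by those values, within the mask and in native space. I'll floor tiny denominators, restore voxel totals and retrack without changing any settings. That usually brings the routes back.

The division might merely flatten the functions, so I'll compare it with plain flattening, counting streamlines to both targets and to a lateral area that tracers show is weakly connected. If flattening does as well, I'll try a sharper model. If division is more selective, I'll deliver corrected and uncorrected maps, citing macaque anatomy for the connections.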